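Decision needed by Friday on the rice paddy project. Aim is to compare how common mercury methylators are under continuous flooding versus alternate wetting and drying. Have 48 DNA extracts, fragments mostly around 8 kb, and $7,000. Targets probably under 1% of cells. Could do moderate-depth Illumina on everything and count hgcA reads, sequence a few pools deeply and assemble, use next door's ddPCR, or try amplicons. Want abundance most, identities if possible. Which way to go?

I'd run Illumina on all 48 and count hgcA reads. That preserves replication, avoids primer bias and gives some identities. Your 8 kb fragments are fine for it.

Aim for 15 to 20 Gb per sample at 2x150, roughly one NovaSeq X 25B lane in total. That may just fit $7,000 with inexpensive libraries at academic rates, so get a quote today. Assuming 5 Mb genomes, 15 Gb yields about 100 hgcA read pairs per sample if methylators are 1% of cells, and 10 at 0.1%. With good plot replication, that should reveal a twofold difference, though subtle shifts could be missed.

Search against Hg-MATE, screen out paralogues, and normalise to single-copy genes. Even with curated references, false matches can inflate a rare gene and hide a treatment effect, so check that its required partner hgcB roughly agrees in length-corrected abundance, taxonomy and trend. Sum counts by treatment for this, as hgcB is short. If they disagree, search the reads against NCBI nr, since either gene could be off, especially the ferredoxin-like hgcB.

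Analyse the counts with plot as the unit of replication. For identities, place reads on a reference tree and co-assemble by treatment, expecting only the commonest methylators to assemble.

ddPCR is better if targets are well below 0.1% or the quote is too high, but it needs clade-specific assays and misses lineages the primers don't match. In that case, add hgcAB amplicons for identities, as they are too biased to measure abundance themselves. Deep pools only win if genomes become the priority.

If the facility allows it, sequence four libraries first, two per treatment. Should they return only a handful of hits each, you'll still have most of the budget for ddPCR.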